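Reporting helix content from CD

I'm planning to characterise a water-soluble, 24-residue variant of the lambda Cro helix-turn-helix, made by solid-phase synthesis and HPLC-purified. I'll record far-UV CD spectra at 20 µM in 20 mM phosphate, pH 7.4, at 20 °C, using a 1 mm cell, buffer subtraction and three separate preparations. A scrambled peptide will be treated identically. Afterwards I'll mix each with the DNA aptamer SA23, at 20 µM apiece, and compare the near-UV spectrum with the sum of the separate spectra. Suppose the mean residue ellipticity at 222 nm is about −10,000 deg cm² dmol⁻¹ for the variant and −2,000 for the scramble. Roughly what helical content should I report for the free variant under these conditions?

I need a reference value for a fully helical peptide of this length. A common estimate at 222 nm is −40,000 × (1 − 2.5/n), which gives about −36,000 deg cm² dmol⁻¹ for 24 residues. Dividing −10,000 by that gives 28%. If I take the scramble's −2,000 as the unfolded baseline, I get 8,000 divided by 34,000, or about 24%. The choice of baseline therefore moves the answer by only a few points.

Is the measurement strong enough to support that? At 20 µM, with 24 residues and a 1 mm path, I expect about −5 millidegrees, which is modest but readily measurable, and phosphate is transparent at 222 nm. The DNA is added afterwards, so it cannot contribute to this spectrum.

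My main reservation is concentration, since the result scales directly with it. Weighed synthetic peptide includes water and counterions, often trifluoroacetate, so using powder mass could overstate the concentration by roughly 10–30%. Correcting that would move 28% into the 30s or to about 40% at the extreme, still a partly helical peptide. Aromatic absorbance, if the sequence allows it, or amino acid analysis avoids this error.

I also wonder whether self-association could be stabilising the helix, since this motif has lost its surrounding protein core. For a short, water-soluble peptide at 20 µM, I have no particular reason to expect much, and the estimate would still describe the sample under the stated conditions.

I would report roughly 25–30% helix, estimated from the ellipticity at 222 nm in 20 mM phosphate, pH 7.4, at 20 °C, and state the reference values and concentration method. That is equivalent to about six or seven residues, averaged over all molecules and conformations. It shows appreciably more helix than in the largely disordered scramble, but does not by itself establish a folded helix-turn-helix.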